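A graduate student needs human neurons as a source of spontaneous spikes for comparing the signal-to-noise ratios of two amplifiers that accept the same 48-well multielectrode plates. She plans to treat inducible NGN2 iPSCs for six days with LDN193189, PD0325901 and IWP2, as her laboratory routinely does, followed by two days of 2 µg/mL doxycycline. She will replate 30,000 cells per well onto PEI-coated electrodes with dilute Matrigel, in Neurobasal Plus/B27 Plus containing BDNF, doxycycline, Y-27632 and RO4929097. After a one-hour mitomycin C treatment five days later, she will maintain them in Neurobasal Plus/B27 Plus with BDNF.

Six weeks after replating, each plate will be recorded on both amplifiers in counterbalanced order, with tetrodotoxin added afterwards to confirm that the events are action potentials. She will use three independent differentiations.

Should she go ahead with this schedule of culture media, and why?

An amplifier comparison needs neurons that stay on the electrodes and fire clear spikes through two recording sessions. It does not need a faithful model of cortex, so each possible objection should be judged against that modest requirement.

The three initial inhibitors block BMP, MEK and Wnt signalling, steering the cells towards an anterior neural fate, and doxycycline then induces NGN2. Could the cells revert when doxycycline is dropped? By then they will have had about a week of induction, which should be enough to establish a self-sustaining neuronal programme. Cells that escape conversion could become dividing progenitors and overgrow the electrodes, but RO4929097 pushes them to differentiate by blocking Notch, and mitomycin C arrests those still cycling.

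Might those drugs affect the recordings? Mitomycin can damage neurons, but the exposure is brief, and about five weeks of medium changes should leave negligible amounts of any of them. Any lasting damage belongs to the culture and is presented to both amplifiers.

The strongest objection concerns maintenance. Neurobasal-type media are not closely matched to brain extracellular fluid, and without added astrocytes, synapses may mature more slowly. A more physiological medium or a glial co-culture might give richer network activity. However, NGN2 neurons can fire without mature networks, and six weeks in Neurobasal Plus with B27 Plus and BDNF can reasonably be expected to yield plenty of active electrodes across 48 wells. Signal-to-noise ratio depends on spike amplitude relative to background, so a lower firing rate mainly means fewer events to average.

The medium and coating also influence electrode impedance and noise, but both amplifiers encounter the same wells, with the same cells and electrodes. Counterbalancing spreads the effects of drift and plate handling between the instruments. Tetrodotoxin comes after the comparison, so it cannot carry over into the second recording, and three differentiations guard against one unusual batch.

She should go ahead with the schedule as written. It is very likely to supply the spikes she needs, and its biological limitations should not bias the paired comparison.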